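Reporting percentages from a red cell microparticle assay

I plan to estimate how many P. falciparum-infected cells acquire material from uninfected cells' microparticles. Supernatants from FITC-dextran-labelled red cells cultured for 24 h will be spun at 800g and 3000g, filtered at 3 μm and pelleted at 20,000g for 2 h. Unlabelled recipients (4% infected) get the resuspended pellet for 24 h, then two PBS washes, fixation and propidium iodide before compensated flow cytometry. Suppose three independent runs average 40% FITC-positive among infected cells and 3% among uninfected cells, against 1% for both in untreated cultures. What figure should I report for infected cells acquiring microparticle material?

Let's follow the dye and see what else could make a recipient green. Some FITC-dextran will leak from the donors, and a little will travel in the liquid around the pellet. Could it simply stick to red cell membranes? Dextran is very hydrophilic and adsorbs weakly, most free dye leaves with the 20,000g supernatant, and we wash the recipients twice. We also have a comparison in the same tube, because uninfected cells see the same medium and rise only from 1% to 3%. To explain 40%, sticking would have to be strongly selective for infected cells. Their membranes are altered, but the parasite-induced channels pass small solutes and exclude typical dextrans, so trace free dye is an unlikely explanation. Matched carryover from the final supernatant would check this directly.

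Next we can ask whether infected cells look green because of parasite autofluorescence or propidium iodide spillover. That would also appear in untreated cultures, where infected cells are only 1% positive with compensation applied, so it cannot account for the result.

Finally, a fluorescent cell could carry microparticles firmly bound to its surface or have taken their contents inside. Ordinary flow cytometry counts both. This could affect a claim about internalisation considerably, but either counts as acquiring material, so it only limits our wording.

We should report that about 40% of infected cells were FITC-positive after 24 hours, against 1% untreated, giving about 39% after background subtraction, with the spread across the three runs. Alongside it we give 3% for uninfected cells, or about 2% after subtraction. The 40% already has infected cells as its denominator, so it needs no adjustment for the 4% parasitaemia. We can describe it as detectable acquisition of microparticle-associated label, reserving the word internalised until we have imaging or surface quenching.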